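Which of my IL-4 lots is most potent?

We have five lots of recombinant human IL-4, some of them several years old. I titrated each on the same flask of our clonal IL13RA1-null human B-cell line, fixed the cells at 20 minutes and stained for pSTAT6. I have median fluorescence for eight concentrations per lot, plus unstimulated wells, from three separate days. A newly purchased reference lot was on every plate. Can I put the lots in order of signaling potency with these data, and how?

Best answer: Yes, ordinary pSTAT6 dose-response curves will do this.

Early phosphorylation can mislead when you compare the functional responses of B cells from different people. Donors carry varying amounts of a truncated IL-13Rα1 that supports pSTAT6 while suppressing later gene induction, so that comparison calls for a downstream readout such as next-day CD23. Your line has no IL-13Rα1 in either form. It senses IL-4 through IL-4Rα and the common gamma chain, and every lot was tested on the same cells. Go ahead with the data you have.

1. Gate intact single cells consistently, excluding dead cells if you included a fixable viability dye.
2. Subtract the unstimulated median on each plate from every stimulated median on that plate.
3. Plot the corrected signal against log concentration, and fit a four-parameter logistic curve for each lot on each day.
4. Check that the concentrations cover both plateaus. If a weak lot has not leveled off, extend its range before trusting its EC50.
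5. Check that each curve has about the same slope and plateaus as the reference, then refit with those parameters shared. Report a clearly nonparallel lot separately, since one potency value cannot describe it.
6. Calculate relative potency as the reference EC50 divided by the test EC50, using the reference from the same plate. A lot that needs twice the concentration has half the potency.
7. Take the geometric mean across the three days, and calculate a confidence interval from the log potencies.
8. Order the lots by that mean, treating differences within the day-to-day scatter as unresolved.

Before discarding a weak lot, check its reconstitution record and repeat it from another aliquot, because a dilution error looks just like lost activity.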